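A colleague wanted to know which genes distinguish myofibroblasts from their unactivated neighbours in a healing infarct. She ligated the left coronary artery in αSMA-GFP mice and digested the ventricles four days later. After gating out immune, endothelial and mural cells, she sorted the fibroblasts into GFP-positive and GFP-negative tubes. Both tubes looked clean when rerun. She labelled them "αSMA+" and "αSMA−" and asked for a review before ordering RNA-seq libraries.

The second label is unsafe. At day 4, most green cells do contain αSMA, but expect roughly four in five αSMA-positive cells to be dark, probably because the reporter trails the protein. Most of her myofibroblasts would therefore be in the comparator, shrinking expression differences. Rerunning the tubes tested only the sorter.

She should hold the order and co-stain day-4 fibroblasts for GFP and intracellular αSMA, since the evidence for this gap is limited to one line. She needs the αSMA-positive share of fibroblasts (p), the green share of αSMA-positive cells (s), and the αSMA-positive share of green cells (v). Contamination of her negative gate is p(1 − s)/(1 − ps/v). Reasonable targets are s and v above 90% and contamination below 10%.

If she misses these, she should sort fixed cells on αSMA antibody under RNA-preserving conditions, excluding green cells from the negatives and piloting RNA quality. Alternatively, she could validate day 10, accepting its different biology. Either way, she should check both fractions for αSMA protein and Acta2 RNA before sequencing.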